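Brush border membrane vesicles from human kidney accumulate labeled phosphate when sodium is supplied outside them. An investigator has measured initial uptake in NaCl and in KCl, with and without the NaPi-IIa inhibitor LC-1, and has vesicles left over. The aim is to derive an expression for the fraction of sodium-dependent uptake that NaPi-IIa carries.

Most people would first divide the uptake lost with LC-1 by the control uptake. To see what that yields, write control uptake, after subtracting its KCl background, as

V = a + b + n,

where a belongs to NaPi-IIa, b to NaPi-IIb/c, and n to transporters outside their family, SLC34. Despite its published target, LC-1 blocks the whole family, leaving

P = n.

Thus (V − P)/V equals (a + b)/V. In humans, the unwanted term adds roughly 20–40 percentage points.

Three unknowns require a third equation. A parallel aliquot treated with the selective NaPi-IIa inhibitor BAY-767, corrected for its own KCl background, supplies

S = b + n.

Solving gives the percentages:

- NaPi-IIa carries 100 × (V − S)/V.
- NaPi-IIb/c carries 100 × (S − P)/V.
- Other transporters carry 100 × P/V.

The algebra assumes complete block, so titrate both compounds from 1 nM to their 100 µM solubility limit and look for plateaus. It also predicts V ≥ S ≥ P, which each donor should satisfy within error.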